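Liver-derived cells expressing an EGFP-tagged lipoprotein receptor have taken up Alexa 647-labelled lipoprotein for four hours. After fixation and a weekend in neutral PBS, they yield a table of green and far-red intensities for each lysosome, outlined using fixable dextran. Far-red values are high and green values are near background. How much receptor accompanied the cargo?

Green intensity counts only fluorescent tags. After background subtraction, S ∝ N × f, where N is intact tag and f ≈ 1/(1 + 10^(6 − pH)). Thus f is 0.09 at pH 5 and 0.96 at pH 7.4.

Low S implies low N only when f is high, which fixation and neutral storage do not guarantee. Therefore, permeabilize a matched sample with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, and remeasure dextran-positive compartments identically. An increase reveals masked tag. Keep the untreated comparison, because evidence is thin and residual acidity remains unproven.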